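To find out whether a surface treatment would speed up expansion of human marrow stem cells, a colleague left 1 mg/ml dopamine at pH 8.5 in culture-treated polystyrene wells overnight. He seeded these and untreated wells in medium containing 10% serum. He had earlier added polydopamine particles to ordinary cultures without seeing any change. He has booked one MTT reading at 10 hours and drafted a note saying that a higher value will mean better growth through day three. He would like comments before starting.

The only reading falls within the first 12 hours, when the signal mostly reflects how many cells have attached. Polydopamine should win at that point. However, culture-treated polystyrene already grows these cells well, and an overnight layer of polydopamine alone slows their division. The likely course is an early lead followed by a signal below the untreated wells over 24–72 hours. Cells keep multiplying with similar activity each, but fewer accumulate.

His particle test cannot exclude this, because the effect needs contact with the coated surface. Nor will serum do the job of collagen grafted onto the coating.

He should seed no more than about 4,000 cells per well in 96-well plates and add readings at 24, 48 and 72 hours. Each blank-corrected value should be divided by the untreated value for that time. In parallel wells, he should count cells by DNA content, calculate signal per cell, and label with EdU. Unchanged signal per cell with less EdU labeling would point to slower division.

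Not every laboratory sees this pattern, so he should run that time course before rewriting the note.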